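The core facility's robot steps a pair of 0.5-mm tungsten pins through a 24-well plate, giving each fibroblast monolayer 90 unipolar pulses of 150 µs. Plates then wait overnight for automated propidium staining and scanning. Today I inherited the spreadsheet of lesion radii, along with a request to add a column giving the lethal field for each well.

A radius gives the threshold only if the modeled field is right and the border has stayed put. Here, long pulses may cover the thin cathode with field-distorting gas, and overnight cell loss and regrowth may shrink lesions, raising my estimates.

I will rerun with a 1.2-mm cathode pin, scan at 2–4 hours, and measure from the thin anode's center, perpendicular to the pair. Voltage times simulated field per volt at that radius fills the column. Labs report mixed results, so I will check for bubbling and compare staining times myself.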